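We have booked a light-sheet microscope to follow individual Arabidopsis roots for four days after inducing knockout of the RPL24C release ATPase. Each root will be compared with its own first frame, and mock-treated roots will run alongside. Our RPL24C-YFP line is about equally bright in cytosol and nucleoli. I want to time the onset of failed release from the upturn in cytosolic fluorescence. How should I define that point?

Expect that trace to fall. Cytosolic RPL24C-YFP starts high and includes free protein, so the total can drop while more stays on pre-60S particles. Film YFP-NOG1-1 instead, a normally nucleolar factor thought to leave particles only after RPL24C does. Verify that its cytosol starts dark, keep settings fixed, and mark when background-subtracted mean cytosolic intensity rises beyond the variation among mock roots. No established cutoff exists. Other maturation faults could also cause this gain, so confirm RPL24C enrichment in gradient-purified cytosolic 60S fractions by mass spectrometry.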